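To verify that a protein enters plant peroxisomes, one purifies these organelles and blots their contents. Yet a tagged protein can be almost undetectable there while delivering its RNA cargo efficiently, possibly because it is degraded or exported after arrival. In general, a compartment can receive plenty and retain little.

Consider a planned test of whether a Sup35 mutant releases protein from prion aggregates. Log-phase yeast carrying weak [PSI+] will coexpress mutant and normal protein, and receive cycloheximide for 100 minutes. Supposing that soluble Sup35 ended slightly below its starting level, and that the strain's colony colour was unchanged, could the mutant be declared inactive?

That verdict would equate failure to accumulate with failure to arrive, although onward loss can hide a substantial supply. The soluble fraction corresponds to the peroxisome, and the onward loss is capture by aggregates. Release would be underestimated. Here there is no cargo to record arrival, so the evidence must come from controls.

Weak variants normally lose soluble Sup35 after translation stops, and a slight fall may be a large one partly cancelled. Unchanged colour does not exclude this. Measure after/before ratios in at least five cultures each of the mutant and an expression-matched wild type carrying the same variant. Even a ratio below 1 supports enhanced disassembly if it significantly exceeds wild type's, and if inhibiting Hsp104 with 3 mM guanidine restores the steeper decline.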